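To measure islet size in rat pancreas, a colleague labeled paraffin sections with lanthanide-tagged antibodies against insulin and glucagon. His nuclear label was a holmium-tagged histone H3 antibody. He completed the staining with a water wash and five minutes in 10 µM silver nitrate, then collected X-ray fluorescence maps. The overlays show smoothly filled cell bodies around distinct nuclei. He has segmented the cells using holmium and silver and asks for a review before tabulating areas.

The usual approach pairs a nuclear channel with a general counterstain, and its weakness is that deposits shared by both can masquerade as cells. That risk arises when silver nitrate follows an iridium DNA intercalator, since the two can form mixed flakes. Such sections should be prepared without silver and outlined from other markers.

Here, however, the nuclei carry a holmium-tagged antibody, and no iridium was applied. That incompatibility gives no reason to reject his silver stain, and the overlays look as they should. He can keep the segmentation and tabulate the areas.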